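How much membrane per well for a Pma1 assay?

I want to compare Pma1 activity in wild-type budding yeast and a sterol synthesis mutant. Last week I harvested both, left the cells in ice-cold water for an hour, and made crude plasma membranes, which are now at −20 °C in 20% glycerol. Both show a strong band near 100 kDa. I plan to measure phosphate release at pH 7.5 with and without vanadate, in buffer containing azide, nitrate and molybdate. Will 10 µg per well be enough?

Best answer: That amount is fine, but you will probably need new membranes. An hour in water starves the cells of glucose, which turns Pma1 activity down by about 80%. Frozen storage costs about half even in unstarved preparations, despite glycerol. Together they can leave nothing measurable, however strong the band looks.

Your planned assay could hide this. Other ATPases also respond to vanadate, even with azide, nitrate and molybdate present. Your entire vanadate-sensitive signal could be this background, which you can recognize by its sensitivity to oligomycin.

1. Regrow both strains, harvest straight from glucose medium without the water incubation, and assay on the day you prepare the membranes. Set aside portions for protein assays and gels before freezing anything.

2. Run replicate wells with no inhibitor, with 400 µM vanadate and with 40 µM oligomycin. The fresh wild type is your positive control.

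3. Incubate 10 µg for 60 minutes at 30 °C. Phosphate in nmol equals specific activity × mg protein × minutes, so a round planning value of 100 nmol/min/mg predicts 60 nmol. Use 0–100 nmol standards with several points below 10.

4. Calculate Pma1 activity as (total rate − rate with vanadate) − (total rate − rate with oligomycin). This fails if either strain carries an oligomycin-resistant transporter variant.

5. If you hope to use the stored tubes, pilot them first. Report a corrected signal within replicate scatter as undetectable. Incubating longer is a poor remedy because the background grows too.

These rough losses rest on limited evidence from one strain lineage, and they do not separate freezing damage from time in storage. Purified membranes, storage at −80 °C or an assay near pH 6 may give more activity. To check your conditions, assay part of a new preparation fresh and the rest after thawing.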